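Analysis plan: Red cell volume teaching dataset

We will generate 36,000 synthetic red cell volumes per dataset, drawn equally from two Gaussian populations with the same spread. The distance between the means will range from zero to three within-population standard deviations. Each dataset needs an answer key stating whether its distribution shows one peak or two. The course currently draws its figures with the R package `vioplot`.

No dataset will be labelled unimodal from its violin. Default `vioplot` can conceal two peaks about 2.5 standard deviations apart even at this sample size, probably by oversmoothing. The key will follow the generating distribution, which has two peaks beyond a separation of 2. To establish what students can detect, we will run `diptest::dip.test(x)` on about 100 replicates per separation and compare `DataVisualizations::MDplot` with fine histograms. Small p-values will outweigh a single bulge. Because implementations vary, we will judge smoothing from actual output instead of textbook bandwidths.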